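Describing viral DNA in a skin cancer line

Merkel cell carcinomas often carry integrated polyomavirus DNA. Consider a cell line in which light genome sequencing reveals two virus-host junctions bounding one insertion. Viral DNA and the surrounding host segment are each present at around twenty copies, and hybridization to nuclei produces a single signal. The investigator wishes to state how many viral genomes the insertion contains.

Twenty is the total for the cell. Some copies could occupy a purely viral tandem array, whose two host junctions escape light sequencing and whose nuclear signal is faint or merged. Similar viral and host counts cannot exclude this. Digest genomic DNA with an enzyme cutting the virus once, blot it, and probe for virus. Then calculate alternating copies ≈ total copies × junction-band signal / total viral signal. Verify the result by fiber-FISH with viral and flanking probes, scoring every virus-positive fiber. Without these checks, leave the insertion's count open.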